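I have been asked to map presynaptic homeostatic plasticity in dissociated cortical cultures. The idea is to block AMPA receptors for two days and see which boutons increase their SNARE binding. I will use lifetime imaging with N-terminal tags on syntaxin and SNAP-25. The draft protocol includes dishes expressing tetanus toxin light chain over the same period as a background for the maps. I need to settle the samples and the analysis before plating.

The bottom of my colour scale matters more than anything else, and it has to come from donor-only boutons. Tetanus toxin silences these neurons and clears FRET from their shafts, but their boutons remain roughly 12–16% bound, compared with 30–35% normally. That background would be about as large as the usual contrast between bouton and shaft. If receptor blockade changed the surviving signal, subtracting it condition by condition would also hide part of my answer.

First, I will plate three groups for both vehicle and blockade: donor alone, both tags, and both tags with light chain. I will keep acceptor expression near endogenous levels and matched between dishes, and limit light chain expression to two days.

Second, I will obtain the unquenched lifetime from donor-only boutons and fit all groups with the same two-component model. The bound fraction is the short-lifetime amplitude divided by the total amplitude, and the donor-only result marks zero.

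Third, I will inspect treated shafts. Their signal depends on complexes left by exocytosis, so it should drop to the donor-only value. If it stays up, I will fix cleavage before continuing.

Fourth, I will compare treated boutons with donor-only boutons. If they match, I have no remainder to account for. Otherwise, the difference gets its own map, titled toxin-resistant FRET. I cannot call its hotspots release-ready when the cells cannot release. They are probably syntaxin/SNAP-25 pairs, but I would need something like a VAMP2 knockout to say so.

Fifth, in cells without toxin, I will estimate pre-fusion binding by subtracting each adjacent shaft from its bouton, taking post-fusion levels to be equal in the two. Vehicle dishes should average around 10–14 percentage points. Single boutons scatter widely, so I will compare distributions across cultures.

I am adding donor-only dishes to the plating order and removing the toxin subtraction from the protocol.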